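## A trimmed enhancer can make a motif look essential

When you dissect a promoter by complementation, it is usual to clone the conserved enhancer core with modest flanks, confirm rescue, and treat any process lost after mutating a motif as requiring that motif. But a trimmed enhancer can rescue the mutant and still make a motif look essential for a process that a longer fragment supports without it.

This happens in *Lotus japonicus nin-2* hairy roots when the distant cytokinin-element (CE) region is fused to the 3-kb *NIN* promoter. With a 1-kb CE fragment, mutating the proximal motif PACE, or just its Cyclops-binding site, can abolish nodule formation, although the evidence is pictures rather than total nodule counts. With a 5-kb fragment, nodules still form. The short fragment may be barely strong enough, or the longer flanks may hold a specific element that substitutes for PACE.

For infection, the usual reading holds. Mutating PACE eliminates all or nearly all root hair infection threads at either length, although deleting it at the native locus only reduces them.

## Building and scoring Lotus NIN constructs

Use the 5-kb CE region, comprising the 472-bp core plus 2,399 bp upstream and 2,231 bp downstream. Besides preserving nodule formation when PACE is mutated, it can roughly double the share of root systems with infected nodules when PACE is intact, although this comparison with the 1-kb fragment rests on separate experiments.

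Start by counting total and infected nodules separately, 21 days after inoculation with fluorescent *Mesorhizobium loti*. Your scoring is working if sections confirm bacteria inside fluorescent nodules and none inside the others.

To cross-check infection effects, start with *nin-15*, which forms nodules but is defective in infection and needs no CE fusion. The assay is working if *NIN* driven by the intact 3-kb promoter restores infection in nearly all root systems. The allele is leaky, so include a minimal-promoter control and expect infected nodules on roughly one in six of those root systems.

## Choosing a fragment length elsewhere

Whether this length dependence extends to intermediate fragments, native spacing, stable lines, or other loci and species isn't established. Before calling a motif essential, transform the null mutant in one batch with short and long enhancer constructs, each with the motif intact or mutated, and score each process separately.

If the lengths agree, the short fragment is adequate for that comparison, but confirm any requirement at the native locus. If a process is lost only with the short mutated construct, use the long fragment and do not call the motif essential for that process.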